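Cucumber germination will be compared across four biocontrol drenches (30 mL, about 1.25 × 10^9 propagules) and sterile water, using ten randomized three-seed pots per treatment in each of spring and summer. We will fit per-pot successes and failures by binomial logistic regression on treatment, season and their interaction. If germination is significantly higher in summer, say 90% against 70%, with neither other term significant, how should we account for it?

Binomial logistic regression treats each seed as an independent trial, with a chance of germinating set by its treatment and season. Each season contributes 50 pots and 150 seeds, so 90% against 70% means about 135 seeds germinating against 105. That is a difference of 20 percentage points, with a standard error of roughly 4.5 points, or an odds ratio near 3.9.

Seeds in one pot share moisture and soil, so their fates may be correlated, making the model's standard errors too small. With only three seeds per pot, however, the effect is limited. Even if all three always germinated or failed together, the variance would only triple, raising the standard error to roughly 7.7 points. The seasonal difference would still be about two and a half standard errors, and realistic clustering would cost much less. Allowing for it would also move the treatment and interaction terms further from significance, so the reading stays the same.

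We will therefore report that germination was higher in the summer run, with no evidence that the difference depended on the drench. The most likely explanation is warmer soil. Cucumber is a warm-season crop that germinates best at roughly 25 to 30 °C, and becomes slow and uneven as the soil cools towards 15 °C. Since season also covers other differences between the two runs, we will offer temperature as the probable cause.

For the drenches, we will report no detectable increase or decrease in germination relative to sterile water, giving confidence intervals to show the effect sizes compatible with 60 seeds per treatment. The summer advantage will be attributed to growing conditions shared by treated and control pots.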